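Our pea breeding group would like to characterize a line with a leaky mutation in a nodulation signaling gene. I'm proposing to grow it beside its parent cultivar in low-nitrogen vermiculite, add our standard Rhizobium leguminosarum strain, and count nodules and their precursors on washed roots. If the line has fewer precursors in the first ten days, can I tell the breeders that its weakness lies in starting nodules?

Try it with another effective strain first. In the related legume Medicago truncatula, the leaky mutant nsp2-3 starts late with Sinorhizobium meliloti 1021, yet starts without visible delay with S. medicae WSM419 and still makes defective nodules. Its wild type keeps the same timing with both. Pea may or may not share this behavior, but if it does, your description could fail as soon as the breeders change inoculant.

Use your standard strain and a second known to fix nitrogen well with the parent. If you have no such strain, begin with whichever candidate gives the parent the heaviest dried shoots under low nitrogen.

Double the pots, and inoculate five-day-old seedlings of each line with each strain separately at an OD600 of 0.1. Lift plants on days 4 and 10 for microscopic staging and counts, comparing mutant with parent within each inoculant. Save others for day 18 or beyond, to see whether nodules are merely late and whether they mature.

Send the breeders both results, calling the early defect strain-dependent if the gap changes, and common to those two strains if it holds.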